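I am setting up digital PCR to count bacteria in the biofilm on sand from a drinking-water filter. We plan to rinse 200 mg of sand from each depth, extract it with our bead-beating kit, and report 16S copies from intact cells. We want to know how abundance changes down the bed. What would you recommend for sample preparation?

Try detaching the cells first. Lysing sediment whole can cost DNA from freshly added bacteria, though outcomes vary by laboratory and filter biofilm may behave differently. Wash three times in 0.12 M Na2HPO4 (pH 8), including acid-washed polyvinylpolypyrrolidone initially, and clear each wash at 500×g for 10 minutes. Pellet the pooled liquid at 10,000×g for 30 minutes, keeping spins at 4 °C. Compare native 16S in triplicate from pellet alone, pellet with sand, and rinsed sand lysed whole, diluting to check inhibition. Switch only if a separated version wins.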